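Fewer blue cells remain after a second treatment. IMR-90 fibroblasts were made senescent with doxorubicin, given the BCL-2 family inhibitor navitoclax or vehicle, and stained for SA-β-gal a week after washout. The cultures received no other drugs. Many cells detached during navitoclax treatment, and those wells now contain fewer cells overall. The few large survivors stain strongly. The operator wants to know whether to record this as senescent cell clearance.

SA-β-gal staining depends on a lysosomal enzyme, so exposure to a lysosomal inhibitor such as bafilomycin A1 can leave surviving senescent cells unstained for days. These cultures received no such inhibitor. Navitoclax promotes apoptosis, and the large survivors still turn blue, so read the assay normally. Multiply the positive fraction by the total cell count in each well, then calculate clearance as 1 − (positive cells after navitoclax ÷ positive cells after vehicle). Record the reduction as clearance, supported by your routine cell death assay.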